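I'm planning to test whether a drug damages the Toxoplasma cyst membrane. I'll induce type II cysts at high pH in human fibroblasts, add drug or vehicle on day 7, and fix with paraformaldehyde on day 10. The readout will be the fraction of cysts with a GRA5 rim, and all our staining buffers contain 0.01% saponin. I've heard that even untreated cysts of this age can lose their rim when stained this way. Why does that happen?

The staining itself causes the loss. By day 10, continuous saponin erases the GRA5 rim in over half of cysts, most likely by drawing the protein out of the membrane, though it might instead interfere with antibody binding. Many of your vehicle controls would look damaged, obscuring any drug effect. Triton is worse, erasing essentially every rim at this age.

Shorten the exposure in both arms:

1. Fix for 10 minutes in 4% paraformaldehyde and quench with 0.1 M glycine.
2. Give one 10-minute treatment with 0.01% saponin.
3. Block, stain and wash without any detergent. This preserves peripheral GRA5.
4. Include Dolichos lectin (DBA), which labels day 10 walls under these conditions, so that you select cysts independently of GRA5.

Brief permeabilization may leave protein in the matrix undetected, so stain a sister coverslip from each arm with saponin throughout to inspect the interior. Any puncta there could be either a native pool or protein moved during staining.

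Judge the drug by blind rim counts from the briefly treated coverslips.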